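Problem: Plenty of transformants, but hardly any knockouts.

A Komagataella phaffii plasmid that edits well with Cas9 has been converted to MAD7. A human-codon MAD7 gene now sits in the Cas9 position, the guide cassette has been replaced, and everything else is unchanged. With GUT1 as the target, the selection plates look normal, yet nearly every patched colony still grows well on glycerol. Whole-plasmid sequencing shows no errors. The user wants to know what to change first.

Cause: Such plates often arise when MAD7 inherits the vector's C-terminal SV40 nuclear localization signal (NLS). That signal serves Cas9 well but can cost MAD7 tenfold or more in this yeast.

Remedy:

1. Replace SV40 with one C-terminal NLS from the host's Set7 protein, followed by a stop codon. This change matters most.
2. Keep the SV40 plasmid as a control. If possible, pair both signals with several human-codon genes, because signal and coding sequence interact.
3. Use at least two 21-nucleotide spacers beside protospacer adjacent motifs beginning with three thymines, in the developer's E. coli scaffold flanked by ribozymes.
4. Count transformants, then score 40–70 random colonies per construct for poor glycerol growth.
5. Try the best construct at other loci, and confirm frameshifts by sequencing.

Do not begin by recoding MAD7 for the host, which can abolish editing and leave few transformants. Stronger expression and extra NLS copies are also unproven fixes. Support for Set7 is limited to one guide, locus and promoter, so let your control settle the choice.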